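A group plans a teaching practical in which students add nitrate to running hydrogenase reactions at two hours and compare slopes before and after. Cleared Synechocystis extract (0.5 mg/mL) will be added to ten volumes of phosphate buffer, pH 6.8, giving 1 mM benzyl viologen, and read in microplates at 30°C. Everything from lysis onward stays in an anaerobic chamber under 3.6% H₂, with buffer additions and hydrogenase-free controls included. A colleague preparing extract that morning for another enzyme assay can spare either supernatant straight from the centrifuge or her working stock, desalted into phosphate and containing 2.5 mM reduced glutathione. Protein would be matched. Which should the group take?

The comparison needs hydrogenase still working steadily at two hours. Nitrate can then divert electrons from reduced benzyl viologen through any nitrate reductase in the extract, lowering or reversing the slope. If the reaction has already faded, students lose their reference rate.

Is the untouched supernatant the safer source? It has had less handling, and the chamber protects against oxygen from lysis onward. But excluding oxygen does not guarantee that a dilute enzyme survives two hours at 30°C. Lysis and dilution greatly weaken the cell's thiol buffer, and the reaction contains only about 45 µg/mL protein. Added glutathione should help maintain reduced protein thiols and may support recovery from earlier oxidation. The size of that benefit is uncertain, but it matters more in a long assay than in an initial rate.

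Could desalting have removed something essential? The hydrogenase's metal centers and nitrate reductase's cofactors are protein-bound, and electron transfer through viologen needs no added NAD(P)H. Desalting does remove competing metabolites and any nitrate carried over from the growth medium, which is useful when nitrate is the experimental addition.

Might glutathione generate the color itself? After elevenfold dilution it is about 0.23 mM, and at pH 6.8 it is a poor reductant for benzyl viologen. Substantial chemical reduction is unlikely, and hydrogenase-free controls are already included to show background. Nor should glutathione reduce nitrate directly under these conditions. It is present on both sides of the addition, while the buffer additions account for dilution and ordinary drift.

With protein matched and both preparations made anaerobically that morning, the raw supernatant offers little beyond one fewer handling step. The group should take the desalted working stock containing glutathione, which has the better prospect of still giving a usable slope when the nitrate goes in.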